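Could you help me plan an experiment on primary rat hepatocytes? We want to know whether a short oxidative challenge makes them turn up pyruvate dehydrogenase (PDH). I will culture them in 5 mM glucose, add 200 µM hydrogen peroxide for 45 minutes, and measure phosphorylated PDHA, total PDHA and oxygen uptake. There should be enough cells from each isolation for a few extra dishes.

Spend the extra dishes on measuring PDH activity itself. In HEK293T cells, peroxide oxidizes cysteines on the DLAT subunit and inhibits the enzyme, although inhibitory phosphorylation falls and oxygen uptake rises. Your readouts would call that activation. The outcome varies from lab to lab, and whether it extends to primary cells or physiological glucose remains open, so find out in your hepatocytes.

1. Prepare treated and untreated dishes from each isolation, keeping your intended dose, timing and density.

2. Divide each harvest between the blots and a mitochondrial lysate, reserving some material for oxidation analysis.

3. Follow NADH formation in the lysate with and without pyruvate, including 0.2 mM GNE-140 to block lactate dehydrogenase. Subtract the rate without pyruvate and normalize to protein. This gives enzyme activity, which is distinct from flux in living cells.

If activity changes in the opposite direction to phosphorylation, keep the blot as a guide under these conditions. If activity declines with a weaker or unchanged band, report inhibition and look for oxidized DLAT by PEG exchange, which reveals it as immunoblot band shifts.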